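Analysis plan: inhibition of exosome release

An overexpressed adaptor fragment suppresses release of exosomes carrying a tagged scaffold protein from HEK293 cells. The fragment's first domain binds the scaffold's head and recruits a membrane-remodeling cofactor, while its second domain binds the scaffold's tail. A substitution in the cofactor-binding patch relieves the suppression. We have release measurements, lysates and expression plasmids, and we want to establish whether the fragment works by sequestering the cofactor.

The natural first move is to show that the mutant still co-immunoprecipitates with intact scaffold, then credit the cofactor. However, the tail contact could sustain that pull-down even if the substitution had destroyed head binding. We will therefore proceed as follows, giving priority to the first step.

1. Compare wild-type and mutant fragment against intact, tailless and headless scaffold, with input blots and a no-bait control. Tailless scaffold is decisive because it makes binding depend on the head. Confirm loss of cofactor binding alongside.
2. Use precisely the fragment from the release assay. The substitution may behave differently in the isolated first domain.
3. Disable the fragment's tail-binding site and measure release. Continued suppression would make that contact dispensable, but would not prove sequestration, since head binding remains.
4. Shorten the fragment and score each truncation for scaffold binding, cofactor binding and suppression. A piece that suppresses without binding cofactor argues against simple sequestration, although scaffold binding need not guarantee suppression.
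5. Ask whether headless scaffold escapes suppression, using a matched background with measurable baseline release. Check an unrelated particle that needs the same machinery to detect general disruption.

We will attribute relief to lost cofactor binding only if both scaffold contacts survive individually. If wild type binds tailless scaffold and the mutant does not, we will report that cofactor binding and head binding were lost together, so either or both may be required. Should only intact scaffold prove testable, we will state that suppression depends on the residue and leave the mechanism open.

These qualitative pull-downs from overexpressing cells establish neither affinity nor direct contact. Conclusions from a truncation apply to that construct, and the cofactor may still contribute to suppression by the longer fragment.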